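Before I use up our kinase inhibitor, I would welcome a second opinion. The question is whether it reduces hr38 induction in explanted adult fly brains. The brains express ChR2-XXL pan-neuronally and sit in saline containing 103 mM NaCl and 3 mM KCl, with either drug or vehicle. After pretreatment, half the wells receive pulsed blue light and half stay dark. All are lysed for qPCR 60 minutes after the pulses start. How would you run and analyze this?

The potassium in your bath is only 3 mM, an ordinary resting concentration, so the stimulus here is the light. That settles the harvest time. Explanted brains depolarized with 85–90 mM KCl are slow to express activity genes and need about 90 minutes, since hr38 is still weak at 60. Explants fired optogenetically respond clearly by 60 minutes, so go ahead with your current timing.

Distribute brains from each dissection session across all four conditions, and keep the solvent concentration and total time in the dish equal. Protect the dark wells from scattered light, and lyse every well promptly when its hour is up. A freshly dissected sample will show whether incubation alone shifts the baseline.

Normalize hr38 to stable reference genes. For drug and vehicle separately, subtract the normalized Ct of the lit wells from that of the dark wells, which gives log2 of the induction. Make sure the vehicle shift clearly exceeds replicate scatter, then test whether the inhibitor makes it smaller.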